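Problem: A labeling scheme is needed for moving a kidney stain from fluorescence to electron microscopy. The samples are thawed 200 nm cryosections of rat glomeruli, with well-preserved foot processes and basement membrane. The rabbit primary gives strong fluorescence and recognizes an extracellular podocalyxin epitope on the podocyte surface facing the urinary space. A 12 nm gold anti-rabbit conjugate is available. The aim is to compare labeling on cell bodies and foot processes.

Action: Use the primary followed directly by the gold anti-rabbit. Gold secondaries can label sparsely when an epitope is buried in dense matrix, such as basement membrane, and that calls for an unconjugated bridging antibody before the gold. This epitope faces the open urinary space, so the conjugate has no such matrix to cross.

Block with BSA, incubate with primary, wash, and apply gold for two hours. Wash again and fix in 2% glutaraldehyde. Include a no-primary section to assess background. A bridge would needlessly move particles farther from the epitope.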